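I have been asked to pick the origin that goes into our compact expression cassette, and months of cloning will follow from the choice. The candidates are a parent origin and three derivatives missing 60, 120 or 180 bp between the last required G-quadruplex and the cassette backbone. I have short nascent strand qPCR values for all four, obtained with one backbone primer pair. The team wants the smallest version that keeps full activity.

I cannot choose from these values. Each deletion pulls the amplicon towards the G-quadruplex, which can inflate the signal, perhaps twofold, and make a weakened origin look intact. I will remeasure with every amplicon midpoint the same distance, D, downstream of the motif's 3′ end, within about 20 bp. That means D − L bp into the backbone, where L is the remaining spacer, so my amplicons move 60, 120 and 180 bp further along. Each pair needs calibrating on genomic DNA. The bias is poorly quantified, so I will check several matched distances before we commit.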